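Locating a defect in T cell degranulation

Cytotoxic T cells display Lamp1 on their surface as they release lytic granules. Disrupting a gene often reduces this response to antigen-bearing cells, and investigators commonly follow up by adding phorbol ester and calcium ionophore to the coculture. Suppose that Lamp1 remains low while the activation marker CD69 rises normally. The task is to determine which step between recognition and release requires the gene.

The first step to examine is the cell's hold on its target. PMA and ionophore bypass proximal TCR signalling and induce CD69 strongly, yet by themselves they may elicit only modest secretion. The further release provoked by targets depends on integrins. Cells lacking talin, which couples integrins to actin, consequently look like exocytosis mutants, even though surface LFA-1, Erk and Akt phosphorylation, synaptic actin and centrosome polarisation are preserved.

Begin with four conditions: unstimulated cells, drugs alone, antigen-loaded targets alone, and drugs with targets. Start at 10 ng/mL PMA and 1 µM A23187, titrate the antigen, and measure Lamp1 and CD69 at 90 minutes. Run parallel wells with 10 µg/mL LFA-1-blocking antibody or its isotype control. For each genotype, calculate:

Target-dependent component = Lamp1 (drugs plus targets) − Lamp1 (drugs alone).

Selective loss of this component suggests defective contact. A smaller drugs-only response suggests defective secretion, as long as controls rise clearly above background.

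Next, measure conjugation. Combine differently labelled T cells and targets 1:1, centrifuge at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Express double-positive flow events as a fraction of all T cell events. Microscopy of established pairs overlooks the cells that failed.

Then compare beads coated with peptide-MHC against beads coated with both peptide-MHC and ICAM-1. The ligands must occupy the same bead. Loss of the ICAM-1 enhancement implicates the LFA-1 pathway, in which case adhesion to ICAM-1 and pulling on DNA tension probes should both be measured, since binding can occur without pulling. Check the targets for ICAM-1 as well, because those lacking it may engage other integrins and resist blockade.

Transport, docking and fusion become the priority once contact proves intact. This reasoning rests mainly on cultured mouse cells, results elsewhere are mixed, and a separate role for force is uncertain. Confirm the drugs-only response and the effect of blockade in your own controls.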